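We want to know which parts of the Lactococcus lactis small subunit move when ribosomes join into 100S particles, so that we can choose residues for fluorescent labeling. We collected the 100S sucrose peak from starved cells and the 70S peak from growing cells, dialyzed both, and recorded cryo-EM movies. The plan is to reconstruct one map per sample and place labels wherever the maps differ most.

A gradient sorts ribosomes by their state during the spin, whereas a grid records their state after dialysis. This species has long-form hibernation promoting factor (HPF), which is itself a dimer. A ribosome carrying it sediments at 70S with one binding domain free, and can probably capture a vacant ribosome later.

It follows that the growing-cell sample may contain abundant true 100S particles. Subtracting its map would partly subtract dimers from dimers, weakening the movements you want to label. The comparison must therefore be built on observed particle states.

1. Hand-count dimers (D) and monomers (M) in each dataset. Each dimer holds two ribosomes, so the paired share on the grid is 2D/(2D+M).
2. Accept pairs with a reproducible 30S–30S contact, picking manually if software disagrees with your annotations.
3. Classify both sources together with labels, pool them if they mix, and refine with a soft 30S mask.
4. Obtain the dimer-free reference from cells lacking HPF or its C-terminal dimerization domain.

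The mechanism is inferred from limited evidence. A 100S peak on recentrifuging your dialyzed 70S material would confirm pairing before freezing.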